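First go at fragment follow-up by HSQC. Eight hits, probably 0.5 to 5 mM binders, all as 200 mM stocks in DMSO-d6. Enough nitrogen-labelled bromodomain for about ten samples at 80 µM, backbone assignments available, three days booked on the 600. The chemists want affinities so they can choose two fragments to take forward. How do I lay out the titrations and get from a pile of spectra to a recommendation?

Use one sample per fragment, one for a matched DMSO titration (DMSO binds bromodomains), and one to repeat the winner.

1. Check fragment solubility and pH in buffer first.
2. Titrate through 0, 0.25, 0.5, 1, 2, 4 and 8 mM, reaching 4% DMSO. At 40 minutes per spectrum, everything takes about two days.
3. Track peaks in CcpNmr, subtract the DMSO shifts, and combine proton and nitrogen changes in quadrature, scaling nitrogen by 0.14.
4. Fit five to ten residues separately as a check, then to one shared Kd unless large, saturating shifts conflict. Don't average, since small or nearly linear shifts can give wild values. DMSO competition makes all these Kd values apparent, and straight lines give only lower limits.
5. Recommend two whose shifts cluster at the acetyl-lysine pocket, favouring ligand efficiency, solubility and easy chemistry. Treat affinities as ties if they are within twofold or dropping one residue reverses their order, and don't rank by shift size.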